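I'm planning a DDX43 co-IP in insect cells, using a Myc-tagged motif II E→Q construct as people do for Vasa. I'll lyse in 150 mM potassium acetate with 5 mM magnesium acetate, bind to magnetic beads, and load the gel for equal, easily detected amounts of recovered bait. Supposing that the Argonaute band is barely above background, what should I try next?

Best answer: Most people would blame poor expression, but you'll already be loading ample recovered bait.

Look instead at the way you're pausing the enzyme, which was worked out on a different family member. A mutation is present from the moment a protein is made, so it can affect how complexes assemble as well as how they break up. Which effect wins can differ between close relatives, and a loss of activity won't tell you.

DDX43 is a case where the borrowed trick backfires. Its E→Q form hangs on to RNA when ATP is around, yet captures its Argonaute worse than the ordinary protein does. The reason is unsettled. You might spend weeks scaling up, or dismiss the interaction as marginal, when the construct is costing you signal.

Go back to full-length wild type and apply the brake only when you open the cells. Swap the magnesium for 1 mM EDTA, leave out ATP, bind for one hour at 4°C, and wash three times with EDTA still present. Without magnesium the helicase can't hydrolyze ATP, which may prevent release. This helps DDX43 recovery, though the evidence is limited and I wouldn't promise a particular gain.

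Run your original magnesium buffer next to it, and a third tube with magnesium plus ATP or AMP-PNP, as partners differ in whether nucleotide keeps them on or drives them off. Rank the buffers by Argonaute per bait relative to your negative control. Return to the mutant only if it beats wild type in that test.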